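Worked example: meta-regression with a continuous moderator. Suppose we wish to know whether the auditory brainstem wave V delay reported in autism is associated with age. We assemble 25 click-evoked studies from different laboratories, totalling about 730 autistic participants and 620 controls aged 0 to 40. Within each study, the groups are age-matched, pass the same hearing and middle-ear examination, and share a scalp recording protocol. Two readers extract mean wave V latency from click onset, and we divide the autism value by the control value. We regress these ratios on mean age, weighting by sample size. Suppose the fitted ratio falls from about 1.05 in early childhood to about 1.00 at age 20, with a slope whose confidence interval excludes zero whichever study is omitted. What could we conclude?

It helps to put the effect into milliseconds first. With wave V at roughly 6 ms, a ratio of 1.05 is a delay of about 0.3 ms, so any artefact would have to produce that much difference between groups in young children and almost none in adults.

Latency from click onset includes sound delivery, middle-ear transmission and cochlear processing, and it depends somewhat on the recording arrangement. However, both groups in each study share a protocol, so these contributions largely cancel. A common added delay only dilutes the ratio: an uncorrected 0.9 ms of earphone tubing would turn 1.050 into about 1.043. Normal maturation changes the denominator by a similarly modest amount. Neither could take the ratio to 1.00. More middle-ear disease in young autistic children could do so in principle, but both groups passed the same hearing and middle-ear examination, making a residual average difference of 0.3 ms unlikely.

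The more relevant limit is that you are comparing study means from different people. Children identified very early may have greater support needs than autistic adults who volunteer for research. If those groups differ in latency, you could get this slope without anyone's delay shrinking, and omitting studies one at a time would not reveal that. This affects the explanation for the association, though it leaves the association itself intact.

You can conclude that, across these studies, the relative wave V delay is associated with age, falling from about 5% in early childhood to little or none by about 20, and that no single study drives the trend. Showing that individuals catch up would take longitudinal data, and locating the delay within the brainstem would take I–V interpeak intervals. I would also avoid reading an extension of the line below 1.00 as evidence of faster responses in older adults.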